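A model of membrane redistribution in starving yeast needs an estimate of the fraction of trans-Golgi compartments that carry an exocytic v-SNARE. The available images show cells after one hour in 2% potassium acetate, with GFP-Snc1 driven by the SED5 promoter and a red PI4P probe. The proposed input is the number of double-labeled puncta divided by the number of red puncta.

A compartment is counted only when its label outshines the surroundings. The numerator therefore requires concentrated GFP, but weakly expressed Snc1 turns diffuse in nearly all these cells, while Snc2 stays punctate. The denominator requires an attached marker, but falling PI4P releases the probe. Both counts thus miss existing compartments.

It follows that you should image GFP-Snc2, expressed from its own locus under the SED5 promoter, against membrane-spanning Drs2-3xmCherry. Confirm that both form foci and overlap in your strain, then divide double-labeled puncta by all Drs2 puncta to estimate the Snc2-bearing fraction.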